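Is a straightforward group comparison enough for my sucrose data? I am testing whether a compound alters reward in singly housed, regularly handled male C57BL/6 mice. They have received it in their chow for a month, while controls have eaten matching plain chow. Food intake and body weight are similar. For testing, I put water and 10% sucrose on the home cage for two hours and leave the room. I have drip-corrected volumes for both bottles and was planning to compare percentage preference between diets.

Yes, go ahead. Extra preparation matters when mice get an unfamiliar injection just before drinking. That can push water intake up and preference down with little change in sucrose, and it calls for daily vehicle injections until water settles. Your compound arrives in the food, so there is no injection response to remove and no reason to introduce needles. Calculate 100 × sucrose / (sucrose + water) for each mouse, compare the diet groups, and report the difference with its confidence interval. Show the two volumes alongside it, as you normally would.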